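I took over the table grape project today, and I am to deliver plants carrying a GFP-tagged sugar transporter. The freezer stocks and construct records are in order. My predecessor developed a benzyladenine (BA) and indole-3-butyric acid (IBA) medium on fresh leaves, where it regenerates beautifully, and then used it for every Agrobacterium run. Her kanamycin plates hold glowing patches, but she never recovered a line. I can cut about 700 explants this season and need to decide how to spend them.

Plates like these arise when cells take up the gene and survive, but the medium fails to make them form shoots. Her recipe was chosen without infection or selection, so repeating it could waste the season.

I need to compare media on inoculated leaves under kanamycin, and include a different auxin. Merely raising IBA may achieve nothing, whereas indole-3-acetic acid (IAA) can work within a narrow range.

I will use 2.5 mg/L BA with IAA at 0.3, 0.4 and 0.5 mg/L, giving them 150, 300 and 150 explants. The remaining 100 go on her medium. By the 3/p rule, 150 gives about a 95% chance of a shoot if the rate is 2%. Each treatment will span infection days and at least four plates.

The assigned hormones must continue from preculture until shoots form, with no return to her recipe. I will count independent GFP-positive shoots per inoculated explant and report molecularly confirmed plants separately, since most shoots may be lost.

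The 0.4 optimum is thinly supported, from one cultivar. If nothing responds, I will widen the grid.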